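Indicator cells are meant to count foamy virus infections by glowing when infected. They glow, however, only if the virus makes its activator protein, Tas. Most infected cells can lack Tas activity, probably because their viral genomes are silent or defective, and so go uncounted. Whenever a signal depends on a second event, cases lacking that event get recorded as absent.

**Exercise**

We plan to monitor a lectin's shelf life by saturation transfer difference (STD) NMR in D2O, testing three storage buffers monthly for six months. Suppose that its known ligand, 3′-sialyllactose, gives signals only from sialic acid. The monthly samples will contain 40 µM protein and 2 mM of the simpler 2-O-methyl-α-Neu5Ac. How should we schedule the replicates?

**Solution**

The schedule rests on a ligand chosen by discarding whatever gave no signal. Just as infection needs Tas to be counted, a sugar contact needs a resolved, nonexchangeable proton within about 5 Å of protein protons. Galactose can bind through O4 and C6 without providing one. If it does so here, even fresh lectin may show no binding to the monosaccharide, and six months of replicates would say nothing about storage.

Signals confined to sialic acid do not establish that it suffices. Its silent neighbour can supply about 30% of the interface. Infected cells can be given an independent marker, but here the practical test is to alter the ligand.

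Schedule a pilot first. Test fresh protein with 3′-sialyllactose, 6′-sialyllactose and the methyl glycoside, each at 2 mM, with 2 s saturation at 285–288 K. If all three bind, book the replicates with the glycoside. If only the parent binds, galactose and its linkage probably matter, and every monthly sample should contain 3′-sialyllactose.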